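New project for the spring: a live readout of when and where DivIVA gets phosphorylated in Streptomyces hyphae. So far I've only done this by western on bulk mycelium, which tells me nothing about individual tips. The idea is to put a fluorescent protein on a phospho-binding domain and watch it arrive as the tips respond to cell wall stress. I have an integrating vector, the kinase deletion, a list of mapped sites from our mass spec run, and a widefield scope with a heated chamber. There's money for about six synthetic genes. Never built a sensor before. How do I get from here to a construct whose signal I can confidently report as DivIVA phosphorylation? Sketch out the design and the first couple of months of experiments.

Start with your site list, because FHA domains bind phosphothreonine and many reported Streptomyces DivIVA sites are serines. Specificity is the other hurdle, since the kinase deletion removes phosphorylation from its other substrates too.

1. In weeks 1 and 2, order six codon-optimized domains, favoring diverse FHAs for threonines, or 14-3-3 and BRCT domains as riskier options for serines. Start building a DivIVA allele with the sites changed to alanine, replacing the native copy.
2. In weeks 3 and 4, test purified domains against phosphorylated and unphosphorylated DivIVA peptides. Aim for low micromolar or tighter binding with at least tenfold selectivity, but treat this as a rough filter. In cells, an FHA's target can also depend on contacts outside the peptide, and possibly on which substrate offers the most accessible phosphothreonine.
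3. In weeks 4 to 6, fuse every domain that shows phosphate-dependent binding to mNeonGreen through a flexible linker and integrate them under weak promoters, since excess sensor hides recruitment. Choose the best two by recruitment in hyphae. Make a binding-pocket mutant too.
4. In weeks 7 and 8, image young hyphae at 30°C every two minutes after adding bacitracin (start around 50 µg/ml), with parallel westerns. Normalize to red-tagged DivIVA, because stress can remodel the tip itself.

You can claim DivIVA phosphorylation if recruitment tracks the western and disappears with the kinase deletion, pocket mutant and alanine allele, while DivIVA stays polar. That allele may take a third month. Also check that the sensor leaves branching unchanged.

If nothing binds, raise a phosphosite antibody for immunofluorescence, which still resolves individual tips.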